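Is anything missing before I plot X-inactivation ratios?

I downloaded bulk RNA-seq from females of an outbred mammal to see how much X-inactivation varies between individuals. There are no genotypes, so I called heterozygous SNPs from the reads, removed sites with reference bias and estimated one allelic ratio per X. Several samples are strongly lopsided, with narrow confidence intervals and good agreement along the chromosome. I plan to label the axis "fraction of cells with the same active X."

That label needs an autosomal control from every sample. Some public libraries are imbalanced on autosomes too, and neither bias filtering nor a tight, consistent X estimate excludes this. The cause is unsettled, although pooling, contamination and chimerism are plausible. Mixing a heterozygote equally with a homozygote gives 0.75 at that site with no skew at all.

1. Choose the two autosomes most similar to the X in length.
2. Apply identical variant calling and filters to all three, requiring ten reads per allele and keeping the deepest SNP per gene. Mask pseudoautosomal and escape regions on the X.
3. Fold reference fractions as x = max(r, 1 − r). With ten or more SNPs per chromosome, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, for μ from 0.5 to 1.
4. **Reject the sample if either autosome gives 0.60 or more.**

This cutoff is empirical, so confirm that most of your autosomal estimates fall below it. Failing samples would inflate both individual skew and population variance. For those that pass, your label is approximately right, although X-specific artifacts remain possible.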